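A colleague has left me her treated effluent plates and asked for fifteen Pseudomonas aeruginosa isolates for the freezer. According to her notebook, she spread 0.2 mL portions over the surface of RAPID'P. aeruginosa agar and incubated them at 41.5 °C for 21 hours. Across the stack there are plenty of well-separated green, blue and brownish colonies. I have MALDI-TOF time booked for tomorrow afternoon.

The usual route is to pick, purify and identify, and its weakness is that it assumes the colonies have really faced the selective agar. That assumption can fail with membrane filtration. Around a quarter of presumptive colonies from effluent filters won't grow when moved directly onto the same medium, and nearly all of those are other species. Restreaking them first saves wasted identifications.

These are spread plates, though. There was never a filter between the cells and the medium, so every colony has already shown that it grows in direct contact. Another selective passage would cost a day to ask the same question, and I'll go ahead in the ordinary way.

Today I'll subculture separate colonies onto non-selective agar, taking brownish ones along with the blue and green, since a brown tinge is no reason to reject an effluent colony. I'll take spares because selective growth doesn't prove identity. Tomorrow I'll check purity, run the MALDI-TOF as booked and freeze fifteen confirmed isolates.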